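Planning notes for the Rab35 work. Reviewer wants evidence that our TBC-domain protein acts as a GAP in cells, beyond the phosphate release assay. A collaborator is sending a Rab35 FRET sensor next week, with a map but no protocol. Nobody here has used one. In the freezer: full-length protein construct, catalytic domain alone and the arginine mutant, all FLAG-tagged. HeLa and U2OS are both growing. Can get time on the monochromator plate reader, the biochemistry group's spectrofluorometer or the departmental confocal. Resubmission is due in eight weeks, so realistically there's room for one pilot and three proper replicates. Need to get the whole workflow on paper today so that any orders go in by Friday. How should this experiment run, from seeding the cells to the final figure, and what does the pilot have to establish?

I'll cotransfect sensor and TBC constructs into HeLa and read the cells still attached on the plate reader. A GAP assay needs high starting activity, and trypsinizing can by itself drop a wild-type sensor to baseline, hiding a real GAP. That happens with TC10 but may not with Rab35, so the pilot will check.

1. By Friday, I'll order transfection reagent, maxiprep kits, glass-bottom plates, poly-L-lysine and anti-FLAG, and request active, inactive and donor-only sensor controls, a GEF (DENND1A) and a known GAP (TBC1D10A). Weeks 1 and 2 go to plasmid preps.
2. For each run, I'll seed 200,000 cells per well in coated six-well plates and transfect duplicates the next day with 0.5 µg sensor plus test plasmid, made up to 2 µg with empty vector. Conditions are vector, full-length, catalytic domain, arginine mutant, known GAP, sensor controls and mock.
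3. After 24 hours, I'll rinse gently and bottom-read several positions per well in PBS with calcium and magnesium. Full spectra make weak signals and background easy to recognize. If the map shows a CFP/YFP pair, that means exciting at 433 nm and scanning 450 to 600 nm. The cells then go to a FLAG blot.
4. I'll subtract the mock spectrum and divide emission at 527 nm by that at 475 nm.
5. The week 3 pilot must establish signal several times background, clear separation of the sensor controls (including which direction means active), wild-type sensor activity well above the inactive control, and a response to the known GAP. I'll also read trypsinized control and known-GAP wells in 0.5 ml PBS on the spectrofluorometer, which remains an option if they pass the same checks. The pilot also needs a titration, 0.1 to 1 µg, to match wild-type and mutant expression. If baseline activity is too low to fall even in attached cells, I'll add just enough GEF to raise it.
6. Weeks 4 to 6 cover three independent transfections with fixed conditions, leaving two weeks for slippage and writing.
7. The figure will show representative spectra, ratios from each replicate and the blot, analysed by repeated-measures ANOVA. The key result is lower Rab35 activity with wild type than with equally expressed arginine mutant.

If the pilot is dim, I'll borrow HEK293T for higher expression, or image transfected cells on the confocal. If the sensor itself fails, my fallback is a GST-RUSC2 effector pulldown, so I'll request that plasmid now too.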